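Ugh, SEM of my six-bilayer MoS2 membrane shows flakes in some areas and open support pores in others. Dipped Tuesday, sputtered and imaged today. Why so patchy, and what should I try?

Most likely the coverage is simply incomplete. Early layers grow as islands, and six bilayers often won't bridge every pore. Try nine to twelve (thicker films can peel), with a 30 minute first polycation dip and 15 to 20 minute dips thereafter.

Your images should separate this from other causes. Thick clumps suggest aggregation, so use fresh, lightly centrifuged dispersion and change the rinses more often. Round bare spots suggest bubbles or poor wetting, so prewet with 25% isopropanol and rinse well. Curled or sharp edges suggest peeling during storage or SEM drying. Never-dried coatings can lift off polysulfone/sulfonated polysulfone in water, so if yours was stored that way, compare a piece dried at 60 °C for 10 minutes straight after the final rinse.

Single sheets can be nearly invisible in SEM, so image at 2 to 3 kV beside bare support and check the gaps by Raman. If they persist, vacuum filtration gives continuous coverage more easily.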